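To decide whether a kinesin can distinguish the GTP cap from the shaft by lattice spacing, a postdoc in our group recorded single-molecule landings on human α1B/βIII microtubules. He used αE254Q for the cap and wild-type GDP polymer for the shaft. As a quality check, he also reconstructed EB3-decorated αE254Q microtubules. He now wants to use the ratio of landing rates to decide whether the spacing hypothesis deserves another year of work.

That decision should wait, because his substrate probably offers the motor only half the relevant spacing change. Pure αE254Q is expanded by about 0.8 Å over GDP polymer, whereas the best available mimic reaches about 1.7 Å. It also curves and outpaces wild type in both growth and nucleation. A weak preference could therefore reflect the substrate. His reconstruction cannot reassure him, since EB3 pulls both lattices to a rise near 82.9 Å.

He should repeat the landings on a copolymer of roughly 20% αE254Q and 80% αE254N, grown at 10 µM total with 1 mM GTP. To settle the proportion, he should titrate 5–30% Q, fit plus-end speeds with a saturating exponential, and select the wild-type match that stays straight and binds EB3 uniformly. He should then confirm wild-type-like nucleation and stiffness, mostly 13 protofilaments without glycerol, and the incorporated ratio by mass spectrometry. Spacing and landings should be measured without EB3.

Even this substrate only approximates the cap, so any preference deserves checking at real growing ends.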